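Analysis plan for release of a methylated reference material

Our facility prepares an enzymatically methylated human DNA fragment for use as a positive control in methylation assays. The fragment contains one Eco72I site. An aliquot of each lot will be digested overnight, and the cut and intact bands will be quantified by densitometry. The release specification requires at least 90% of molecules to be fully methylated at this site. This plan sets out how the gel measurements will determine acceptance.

Acceptance will depend on the upper bound for incomplete methylation. A rule of 90% intact DNA could pass a lot that is only about 80% fully methylated, because hemimethylated molecules are partly cut and partly spared.

Each run will include sequence-matched synthetic controls methylated on neither strand, each single strand and both strands. Digestion will start from 1.8 units per pmol for 16 hours at 37 °C. A valid run must completely cleave the unmethylated control and leave the fully methylated control almost intact.

The singly methylated controls will supply the cleavage fraction h. We expect very roughly 0.5 for either strand, but support for that value is limited, so calculations will use the lower of our two measurements.

Lot cleavage is modeled as C = N + hH, with N unmethylated and H hemimethylated. A lot will pass only if C/h is at most 0.10. At h = 0.5, this permits 5% cleavage.

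MspJI should also cut the lot and spare unmethylated DNA. That result will confirm methylation without establishing that both strands carry it.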